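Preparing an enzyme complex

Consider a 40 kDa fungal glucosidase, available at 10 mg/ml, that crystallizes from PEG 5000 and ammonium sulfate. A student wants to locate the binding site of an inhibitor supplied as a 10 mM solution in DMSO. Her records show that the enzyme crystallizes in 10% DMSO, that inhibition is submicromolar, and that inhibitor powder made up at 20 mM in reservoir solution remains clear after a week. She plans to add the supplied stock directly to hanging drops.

A hasty assessment would reject the DMSO stock and send the student off to reformulate a compound that needs no help. Such stocks cause trouble when a poorly water-soluble ligand depends on DMSO to stay dissolved. Dilution into PEG and salt then produces precipitate that can prevent crystal growth, and a surfactant vehicle based on Cremophor EL is worth trying.

This inhibitor, however, stays dissolved at 20 mM in the reservoir solution itself, far above anything the drop will contain. The enzyme also tolerates the solvent. The student should proceed as planned.

First, she mixes 1 µl enzyme with 1 µl reservoir on a coverslip and adds 0.2 µl of the supplied stock.

Second, she checks the dose. Each starting concentration is the stock concentration multiplied by the volume added and divided by the total of 2.2 µl. The drop therefore holds about 0.9 mM inhibitor, 9% DMSO and 0.11 mM enzyme. An eightfold excess should be ample for such a potent inhibitor.

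Third, she prepares the routine controls, replacing the enzyme with buffer in one drop and the stock with plain DMSO in another. These help to assign any unexpected precipitate to its source.

Fourth, she seals the coverslips over the established reservoir, incubates at the usual temperature and inspects the drops over the following days.

Finally, she collects diffraction data and examines an omit map at the binding site. Even a freely soluble ligand can be missing from a crystal, so growth alone does not demonstrate a complex.

Adding surfactant and ethanol here would introduce ingredients that the enzyme has never encountered, with no solubility problem for them to solve.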